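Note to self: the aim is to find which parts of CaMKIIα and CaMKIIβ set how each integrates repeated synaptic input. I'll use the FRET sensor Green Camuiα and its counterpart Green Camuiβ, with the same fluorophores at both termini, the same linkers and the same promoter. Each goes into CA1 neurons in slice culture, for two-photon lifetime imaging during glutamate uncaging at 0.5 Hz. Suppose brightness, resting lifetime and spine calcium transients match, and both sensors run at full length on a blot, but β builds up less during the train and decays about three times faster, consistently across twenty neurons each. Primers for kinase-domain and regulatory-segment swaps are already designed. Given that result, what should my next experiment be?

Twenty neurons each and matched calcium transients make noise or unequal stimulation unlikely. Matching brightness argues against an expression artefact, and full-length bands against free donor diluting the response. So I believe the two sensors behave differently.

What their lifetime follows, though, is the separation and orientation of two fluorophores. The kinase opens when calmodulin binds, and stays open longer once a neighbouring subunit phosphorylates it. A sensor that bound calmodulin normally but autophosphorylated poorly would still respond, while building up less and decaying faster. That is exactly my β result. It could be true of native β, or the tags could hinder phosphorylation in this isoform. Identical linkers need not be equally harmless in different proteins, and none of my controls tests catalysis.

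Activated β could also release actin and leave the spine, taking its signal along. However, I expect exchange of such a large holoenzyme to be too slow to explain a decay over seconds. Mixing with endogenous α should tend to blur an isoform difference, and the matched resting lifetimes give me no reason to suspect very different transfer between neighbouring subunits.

All of that assumes the β sensor is actually in a holoenzyme. Have I shown it? A denaturing blot reports chain length, brightness reports amount, and resting lifetime mainly reports the closed subunit. Each could look normal in a protein that assembled poorly.

One fluorophore is attached to the C-terminal hub that builds the ring, so interference is plausible. Smaller complexes would have fewer neighbours available for phosphorylation and might also leave the spine sooner. Either could give weak buildup and quick decay. I cannot tell from my data whether this occurs, but it is a risk that sizing tests directly. Swaps would leave it unresolved, since a segment that restored assembly would look like one that controls integration.

My next experiment is to express both sensors separately in HEK293 cells and run the lysates by fluorescence-detection size-exclusion chromatography, beside singly tagged kinases as assembled references. A substantial late peak for β would mean redesigning that sensor and repeating the imaging before any mapping. I am unsure how much of the difference belongs to the isoforms, but confident that this check comes first.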